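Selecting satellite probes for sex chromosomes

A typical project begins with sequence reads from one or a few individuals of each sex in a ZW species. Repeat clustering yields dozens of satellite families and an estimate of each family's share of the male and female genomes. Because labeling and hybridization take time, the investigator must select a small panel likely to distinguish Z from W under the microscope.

Select at least half the panel regardless of sex bias, including highly and moderately abundant tandem families. Ratios alone overlook useful probes because autosomal copies dilute W enrichment and equal amounts can lie in different positions. Even the strongest bias may be an autosomal polymorphism.

Assign the remainder to families with normalized female/male ratios of at least 2 or below 0.75, or without male reads. Try abundant ones first, retaining rare, strongly female-biased candidates for W-exclusive signals. The split is a judgment call, and patterns need confirming in several individuals per sex.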